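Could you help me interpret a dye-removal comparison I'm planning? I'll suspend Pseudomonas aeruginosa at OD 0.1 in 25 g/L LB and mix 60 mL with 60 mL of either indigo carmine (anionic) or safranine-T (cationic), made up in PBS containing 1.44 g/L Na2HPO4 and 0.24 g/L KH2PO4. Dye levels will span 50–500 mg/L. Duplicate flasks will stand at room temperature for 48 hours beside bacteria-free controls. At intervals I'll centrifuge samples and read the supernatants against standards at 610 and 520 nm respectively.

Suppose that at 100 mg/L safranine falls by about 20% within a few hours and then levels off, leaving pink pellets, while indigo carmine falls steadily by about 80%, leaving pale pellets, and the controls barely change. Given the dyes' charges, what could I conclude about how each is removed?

Bacterial surfaces are negatively charged, so they attract cationic dyes and tend to repel anionic ones. Adsorption is usually quick, reaches a plateau and colours the cells, whereas metabolic conversion continues over time and can leave them pale.

Your safranine result would therefore point mainly to adsorption, about 20 mg/L, consistent with electrostatic binding. Indigo carmine's steady loss of about 80 mg/L, with pale pellets and stable controls, would point to biological transformation.

Could pH drift distort this? With only about 6 mM phosphate after mixing, growth on LB might raise the pH from around 7 to roughly 8. However, the cells stay negative across that range, safranine is permanently cationic, and indigo carmine's sulfonates stay ionised. Drift might nudge the percentages, but it would not reverse the charges or explain so much colour disappearing from both liquid and pellet.

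You could reasonably conclude that safranine is mostly bound to the cells, while indigo carmine is mostly converted to products that no longer absorb at 610 nm.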